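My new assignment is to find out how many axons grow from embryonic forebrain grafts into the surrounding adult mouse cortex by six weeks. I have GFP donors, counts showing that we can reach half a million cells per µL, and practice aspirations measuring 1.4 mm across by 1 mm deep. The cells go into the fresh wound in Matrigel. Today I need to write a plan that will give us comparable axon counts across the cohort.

Axons need contact with the host to cross into it, so a gap at the border could masquerade as poor outgrowth. That makes the carrier my first decision.

My instinct is half Matrigel, to clear the usual 3-4 mg/mL threshold for a firm gel. Yet even one third or one quarter Matrigel can leave gaps and variable graft sizes here. I'll start with one part in five, meaning 1:4 with medium. At roughly 2 mg/mL it should still set, perhaps because the walls and crowded cells support it.

Once rinsing has stopped the bleeding, I'll deliver π × 0.7² × 1, or about 1.54 µL, of cold suspension. I'll add around 0.5 µL as fluid is absorbed and wait 10-30 minutes before placing the coverslip.

Support for this ratio is limited and varies between labs. Before committing the cohort, I'll examine two-week pilot grafts at 1:3, 1:4 and 1:5 for contact, area and evenness. I'll score vessels separately, since 1:5 may trade size for vascularity. In the final analysis, I'll report border contact alongside axon counts.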